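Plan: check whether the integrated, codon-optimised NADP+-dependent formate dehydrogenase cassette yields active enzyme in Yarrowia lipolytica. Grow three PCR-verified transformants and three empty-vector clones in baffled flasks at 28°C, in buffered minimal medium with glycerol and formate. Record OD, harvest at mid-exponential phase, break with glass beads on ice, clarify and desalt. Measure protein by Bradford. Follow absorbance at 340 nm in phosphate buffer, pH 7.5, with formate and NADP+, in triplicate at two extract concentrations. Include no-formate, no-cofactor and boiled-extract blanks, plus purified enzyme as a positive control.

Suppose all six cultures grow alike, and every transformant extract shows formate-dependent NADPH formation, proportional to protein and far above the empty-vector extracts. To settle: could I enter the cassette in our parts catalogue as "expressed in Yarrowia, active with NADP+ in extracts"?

My first question is whether anything besides the cassette could make that much signal. NADPH absorbs about 6.2 units per millimolar in a one-centimetre cell, so a rise of 0.1 needs roughly 16 µM product. Metabolites that start at millimolar levels in cells should fall to around a micromolar or less after extraction, desalting and dilution into the assay. They could hardly sustain the host's glucose-6-phosphate or isocitrate dehydrogenases, and any contribution would appear in the no-formate blank.

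Yarrowia has its own formate dehydrogenases, which formate in the medium may induce, and NADH looks identical to NADPH at 340 nm. However, those enzymes prefer NAD+, which desalting largely removes. If the NADP+ were supplied at around 1 mM with a rough 0.1 percent NAD+ impurity, reducing all of that impurity would add only about 0.006 absorbance units. More decisively, the empty-vector clones saw the same medium and reagents, so native activity or cofactor interconversion should show up there too. Their similar growth makes a large difference in host induction unlikely, and agreement among three transformants argues against an accident of integration site.

Could something run out or compete in the cuvette? Substrate depletion would flatten the response to added extract, yet the rate is proportional to protein. NADPH oxidation by the extract would lower the apparent activity rather than create it. I am also untroubled by the lack of a growth advantage, because cells on glycerol can already make NADPH through the pentose phosphate pathway. The proposed wording claims nothing about flux in living cells or preference for NADP+ over NAD+, and cassette-dependent activity is itself evidence of expression, so a blot would add little.

On those results, I would go ahead and enter the cassette as "expressed in Yarrowia, active with NADP+ in extracts". The risk that host enzymes or carried-over metabolites explain the signal looks small, and I am confident that the entry stays within the evidence.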